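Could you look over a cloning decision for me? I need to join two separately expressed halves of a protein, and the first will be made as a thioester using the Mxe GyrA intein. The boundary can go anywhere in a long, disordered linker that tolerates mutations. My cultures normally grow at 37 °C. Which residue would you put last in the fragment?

Put glycine directly before the intein, using a native one if available. Tables favor Lys, Arg and Gln, but easy cleavage can also happen inside warm cells, leaving up to half your fragment unable to ligate. Expect glycine to lose less than a tenth and still give good recovery after 12 hours or more in 200 mM MESNA, pH 7.4, at room temperature.

Labs disagree on this, so verify it alongside a backup junction. Look for free intein at harvest on a thiol-free gel, and for uncleaved fusion on the beads after elution.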